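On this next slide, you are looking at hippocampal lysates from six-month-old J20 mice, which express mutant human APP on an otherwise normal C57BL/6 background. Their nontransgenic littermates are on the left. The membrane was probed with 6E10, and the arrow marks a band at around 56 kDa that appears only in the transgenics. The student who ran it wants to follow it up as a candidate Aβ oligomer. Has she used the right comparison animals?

A band missing from nontransgenic mice could come from any transgene the other animals carry. That matters when human tau accompanies APP, because there are hints that 6E10 picks up something near 55 kDa in tau transgenic brain. Then you would want a tau-only mouse on the gel. But J20 mice have no human tau, so her littermates are the right comparison. She can carry on with the ordinary checks: secondary alone for IgG, a C-terminal antibody for APP fragments, and end-specific antibodies to confirm Aβ.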